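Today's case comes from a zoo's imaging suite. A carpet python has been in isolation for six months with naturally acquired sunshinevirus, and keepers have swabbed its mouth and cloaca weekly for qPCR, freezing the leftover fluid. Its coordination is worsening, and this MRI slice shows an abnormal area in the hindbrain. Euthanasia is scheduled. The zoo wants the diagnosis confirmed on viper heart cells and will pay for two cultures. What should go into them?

You probably want to sample that spot on the scan. But damage is a poor guide to recoverable virus this late, and brain often grows nothing, perhaps because the injury is partly immune-mediated. Shedding continues for months, so go to the freezer. Take the swab with the highest qPCR load, clarify its fluid, filter it at 0.45 µm and culture that first. Your second culture gets liver and kidney, pooled at necropsy. This advice rests on few animals, so check each supernatant by qPCR, and send the brain for histology.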